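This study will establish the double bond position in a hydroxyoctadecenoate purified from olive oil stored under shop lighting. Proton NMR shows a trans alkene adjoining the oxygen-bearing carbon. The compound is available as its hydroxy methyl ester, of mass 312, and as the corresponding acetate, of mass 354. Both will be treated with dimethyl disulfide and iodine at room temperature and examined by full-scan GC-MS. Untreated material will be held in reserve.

**Expected products.** Assignment of the acetate will rest on substitution products, because allylic acetates mainly replace acetate with methylthio while retaining a double bond. A search for simple addition at 448 would overlook them. The reaction will run for four days, since little happens in one. We anticipate roughly three fifths mono(methylthio) alkenes and only a quarter tris(methylthio) compounds.

The alcohol will react for one day and should give mainly the normal bis(methylthio) adduct, of mass 406. It will not undergo acetonitrile/HCl hydrolysis, which destroys that adduct and leaves chiefly thioethers.

**Assignment of the acetate products.**

1. We will locate thioethers at m/z 342, followed by tris compounds at 436.
2. For each candidate three-carbon allylic unit, we will add 86 to the mass of each flanking group. Carbons 9 to 11 have flanks of 157 and 99, predicting 243 for one thioether and 185 for its isomer. Such a pair will not be counted as two parent lipids.
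3. Spectra will be read across every peak, and unresolved peaks reported as mixtures. Minor, earlier peaks with identical spectra will be recorded as probable cis isomers.
4. Tris compounds will be assigned from 60 plus each flank, here 217 and 159, allowing for several stereoisomers.
5. Thioethers will be verified in CDCl3 by olefinic proton signals near 5.17 and 5.40 ppm with 15 Hz coupling, a methine near 2.99 and an S-methyl near 1.97.

**Original position.** Rearrangement conceals which end of the unit carried oxygen. Reserved material will therefore be hydrogenated over Adams' catalyst before any hydrolysis and analyzed as the acetylated methyl ester. Alpha-cleavage ions placing oxygen at carbon 9 would establish a 10,11 double bond, whereas carbon 11 would establish 9,10.

**Uncertainty.** The anticipated proportions have limited support and will be remeasured after any change in temperature, duration or iodine loading.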